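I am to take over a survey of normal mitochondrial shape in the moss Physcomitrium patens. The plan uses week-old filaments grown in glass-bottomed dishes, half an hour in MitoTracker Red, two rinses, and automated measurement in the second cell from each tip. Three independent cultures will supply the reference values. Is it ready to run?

I can't find a sample here that escapes the visualising reagent, yet we mean to describe undisturbed cells. Living systems can respond to a probe without looking ill, and the response then gets counted as baseline. I remember that bafilomycin, added to block cellular recycling so that it can be measured, also raises a signal that initiates recycling, probably through oxidative stress. Even the controls are treated cells.

My dye could do that to shape. In Arabidopsis, MitoTracker Red can yield larger, more elongated mitochondria than protein markers, though the reason is unproven. I don't know that moss behaves alike, but if it does, three agreeing cultures would all exaggerate length.

So it isn't ready. I'll take reference values from an unstained line with a matrix fluorescent protein. I'll also compare stained and mock-stained dishes of that line, using identical handling and segmentation in the reporter channel. If staining adds length, I'll cut concentration and time and retest before using it for any further measurements.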